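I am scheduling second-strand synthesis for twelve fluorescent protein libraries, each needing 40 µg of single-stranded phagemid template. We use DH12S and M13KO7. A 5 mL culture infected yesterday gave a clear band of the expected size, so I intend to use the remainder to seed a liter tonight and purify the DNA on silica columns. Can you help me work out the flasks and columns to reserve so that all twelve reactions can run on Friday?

Friday depends on having 480 µg of template, and seeding from that infected culture could leave you with none. In DH12S with M13KO7, the harvest reflects the number of cells infected when helper goes in. Their descendants cannot be relied on to keep producing, so restart with uninfected cells carrying your phagemid.

A good 200 mL culture can exceed 300 µg. Two might suffice, but reserve three 2 L baffled flasks for a margin. Do not fill them further, as aeration will suffer.

1. On Wednesday, grow 200 mL per flask in 2xYT with phagemid selection at 37 °C and 225 rpm. Wait for OD600 0.6, since infection at 0.05–0.1 cuts yield several-fold.
2. Add helper at MOI 3–5, using pfu = MOI × OD600 × 8 × 10⁸ × mL. MOI 3 takes about 3 × 10¹¹ pfu per flask. Surplus helper buys nothing.
3. Leave the flasks still for 30 minutes, shake for 90, add kanamycin to 75 µg/mL, and shake overnight undiluted.
4. On Thursday, digest particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K for an hour at 42 °C. Proceed if a 0.7% agarose gel shows a strong phagemid band.
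5. Clear and filter the supernatant, add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, and hold at 4 °C for at least an hour.
6. Pellet the particles, lyse in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
7. Use one high-capacity anion-exchange midi column per flask, checking its rating. Silica-purified template can give mostly nicked or linear synthesis products. Confirm the total mass and an A260/A280 near 1.8.

Experience elsewhere is mixed, and your backbone may behave differently. Earlier in the week, use step 4 on small cultures to compare early with late infection and diluted with undiluted growth.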